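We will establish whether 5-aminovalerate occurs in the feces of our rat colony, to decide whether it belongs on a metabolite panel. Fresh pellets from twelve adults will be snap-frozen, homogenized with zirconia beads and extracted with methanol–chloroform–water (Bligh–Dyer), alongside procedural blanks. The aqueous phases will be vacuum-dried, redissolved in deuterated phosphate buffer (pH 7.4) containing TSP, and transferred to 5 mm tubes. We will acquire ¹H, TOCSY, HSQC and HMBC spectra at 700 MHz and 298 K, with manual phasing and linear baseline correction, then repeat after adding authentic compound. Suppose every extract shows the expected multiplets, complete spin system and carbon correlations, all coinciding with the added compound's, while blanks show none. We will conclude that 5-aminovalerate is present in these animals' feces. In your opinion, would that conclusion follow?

For this conclusion to fail, either the signals would have to belong to something else, or 5-aminovalerate would have to appear after the pellets left the animals.

Gut bacteria can make it by reducing proline or degrading lysine, and they remain active briefly in a fresh pellet. Snap-freezing stops that activity, and methanol and chloroform largely inactivate the enzymes. Some warming during homogenization could shift the concentration, but it is implausible that a brief continuation of normal gut metabolism would create enough for HMBC detection in twelve samples that previously contained none. Your claim concerns presence, so modest shifts do not threaten it.

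During extraction, the molecule is a zwitterion that favors the aqueous phase, and it stays behind on vacuum drying. A little might cyclize to 2-piperidone, but that would reduce the signal. The reverse reaction, opening any fecal lactam, requires much harsher chemical conditions than these. In deuterated buffer, the amino protons exchange while the carbon-bound protons you observe remain. Contamination from beads, solvents or tubes is addressed by the blanks.

Mistaken identity deserves attention because lysine, cadaverine, putrescine, GABA and valerate have resonances in the same crowded regions. However, TOCSY establishes the connected chain of four methylenes, HSQC supplies their carbon shifts, including that of the carbon bearing nitrogen, and HMBC links the chain to a carboxylate. None of those neighbors, alone or mixed, reproduces that connected pattern. The lactam and substituted derivatives would have distinguishable shifts. Adding authentic compound to the same tube also removes uncertainty from pH and salt, since both the native and added molecules share identical surroundings. Any binding of TSP to residual material would affect referencing or quantification without producing this coincidence.

Given the results you describe, I am highly confident that the conclusion follows, with very little risk of misidentification or a preparation artifact. Go ahead as planned and conclude that 5-aminovalerate is present in these animals' feces.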